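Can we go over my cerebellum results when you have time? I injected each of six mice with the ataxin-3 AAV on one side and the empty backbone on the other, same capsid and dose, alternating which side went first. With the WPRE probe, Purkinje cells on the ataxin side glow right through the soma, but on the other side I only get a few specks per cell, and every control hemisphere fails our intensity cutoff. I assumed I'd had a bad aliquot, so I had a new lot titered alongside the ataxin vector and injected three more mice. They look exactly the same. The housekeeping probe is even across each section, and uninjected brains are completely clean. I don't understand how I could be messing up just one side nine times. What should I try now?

I doubt you're messing up anything. Nine mice and two lots point to the construct. Your WPRE probe mostly measures RNA, and an empty backbone tends to give specks where a coding vector fills the soma, even with equal delivery. RNA without an open reading frame probably stays in the nucleus or decays faster, though some specks may be the vector DNA itself.

I'd pause injections and do this:

1. Read the control's map and sequence the plasmid. With an intact promoter, WPRE and polyA, the missing coding sequence is my best bet. Next is a missing or damaged promoter. Check length too, since very short genomes can package irregularly.
2. Probe adjacent sections after RNase, DNase or no treatment, with a nuclear counterstain. Nuclear specks that survive RNase but disappear with DNase are vector genomes, while RNase-sensitive ones are transcripts. Either means the vector arrived.
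3. Compare vector DNA between hemispheres by qPCR or ddPCR, normalized to a genomic reference, ideally before any Purkinje loss. Scraped spare sections can work with short amplicons.

Replace the intensity cutoff with the fraction of the targeted Purkinje layer containing labeled cells, counting isolated specks above uninjected background. Apply this to both sides and document it. If spread and DNA levels are similar, keep all nine mice. If control DNA is much lower, check the packaged genome's integrity.

Don't raise the control dose to match brightness, since that risks gliosis and Purkinje toxicity. If you need an expression-matched control next time, use a similarly sized, inert coding insert.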